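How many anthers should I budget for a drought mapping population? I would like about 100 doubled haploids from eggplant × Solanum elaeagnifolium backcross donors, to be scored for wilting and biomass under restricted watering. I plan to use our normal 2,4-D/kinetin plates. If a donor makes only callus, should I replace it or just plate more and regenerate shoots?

Try a different induction medium first. In this cross, some lines that only callus on your plates form embryos on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Use that entire formula. Embryos take about a month and seedlings six weeks, while callus needs two months just to appear. Replacing the donor could throw away useful drought alleles.

Pick 5.5–6 mm anthers, check for vacuolate microspores, and share each bud between the two media under identical conditions. Record embryos apart from callus at months one and two. Verify plants by flow cytometry, and check that diploids have lost almost all donor heterozygosity.

Expect one acclimatised plant from every four to six anthers, so 400–600 anthers is a starting budget for 100 plants. Allow extra, since most begin haploid and not all double spontaneously. You gain time, though not necessarily more doubled haploids overall, so save any internal callus for regeneration. If the new plates give more microspore embryos, scale up on them using your pilot yield.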